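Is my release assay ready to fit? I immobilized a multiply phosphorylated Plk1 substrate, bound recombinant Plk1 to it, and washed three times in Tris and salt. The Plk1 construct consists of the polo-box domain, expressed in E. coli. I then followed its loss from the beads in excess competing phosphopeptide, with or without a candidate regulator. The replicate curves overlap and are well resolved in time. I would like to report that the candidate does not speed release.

Yes, go ahead. Washing can conceal regulation when a kinase stalls after catalysis with ADP bound, because stripping that ADP lets added ATP bypass a regulated exchange step. Such complexes need ADP and magnesium restored first. Your construct is only the polo-box domain, so it has no catalytic pocket and no ADP to lose.

Normalize retained protein to bead-bound substrate and time zero, fit each decay, and compare the rate constants with confidence intervals. Report no detectable effect on polo-box dissociation under these conditions, keeping the claim to that domain.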